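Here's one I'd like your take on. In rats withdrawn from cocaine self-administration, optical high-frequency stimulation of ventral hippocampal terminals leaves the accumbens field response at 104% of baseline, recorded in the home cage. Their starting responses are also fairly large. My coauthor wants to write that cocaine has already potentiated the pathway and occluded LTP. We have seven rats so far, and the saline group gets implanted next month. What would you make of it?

I wouldn't call it occlusion yet. You have a protocol that produced no LTP in cocaine rats, and until it works in saline rats, my first suspect is ineffective induction. Cocaine can strengthen this pathway, so the idea is reasonable, but large starting fields say little because their size depends on expression, light delivery and electrode position.

I'd consider these explanations, in order:

- The terminals may not follow the train. ChR2 often fails at 100 Hz, so inspect any recordings made during induction. If responses collapse, try 20 to 50 Hz or a faster opsin such as Chronos, bearing in mind that transmitter depletion also shrinks them.
- The protocol may not induce LTP in awake rats even if the terminals follow. Slice protocols carry over to some awake preparations and do almost nothing in others, so yours needs validating without cocaine.
- The test pulse may be near the response ceiling, which would explain both observations. Run an input-output curve and retest at 30 to 50% of maximum, comparing periods of quiet wakefulness.
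- Cocaine may really have changed plasticity, either by saturating it or by impairing induction. Both would give you 104%.

The quickest check is to run the identical protocol in three or four naive rats, with 30 minutes of stable baseline and at least an hour afterward. If none already express the opsin, inject them now. If they also stay flat, screen other patterns and train lengths against sessions with test pulses alone. Also add some cocaine rats to next month's cohort, so treatment isn't confounded with surgery date or virus batch.

If controls potentiate and cocaine rats don't, test occlusion by trying to reverse the potentiation, for example with 1 Hz for 10 minutes, then reapplying the high-frequency train. Greater depression than in controls followed by restored LTP would support your coauthor. The fallback is measuring pathway-specific AMPA/NMDA ratios and quantal amplitudes in strontium in slices at the same withdrawal time.

For now, I'd write, "Optical high-frequency stimulation did not potentiate the response in cocaine-withdrawn rats."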